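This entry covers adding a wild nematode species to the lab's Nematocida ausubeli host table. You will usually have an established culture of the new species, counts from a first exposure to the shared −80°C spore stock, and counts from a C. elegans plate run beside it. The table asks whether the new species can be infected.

1. Accept positives, since infection demonstrates susceptibility.
2. Withhold negatives even if C. elegans was infected. Frozen spores can lose their ability to infect marginal hosts yet pass this control.
3. Repeat negatives, with controls, using never-frozen spores purified from live cultures that day, because no safe storage time is known.
4. Enter "weakly susceptible" if only fresh spores infect. Otherwise enter "no infection detected," with the conditions.
5. Before trusting stored stock, compare one batch fresh and stored on your least susceptible host, because evidence for the loss is thin.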